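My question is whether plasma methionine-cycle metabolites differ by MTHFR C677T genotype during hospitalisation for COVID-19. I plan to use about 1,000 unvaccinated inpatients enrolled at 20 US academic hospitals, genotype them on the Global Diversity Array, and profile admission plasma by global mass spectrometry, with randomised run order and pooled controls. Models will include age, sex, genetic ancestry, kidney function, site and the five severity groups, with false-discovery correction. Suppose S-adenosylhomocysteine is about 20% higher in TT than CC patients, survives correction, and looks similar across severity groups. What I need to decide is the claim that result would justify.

It helps to follow the S-adenosylhomocysteine (SAH) from patient to instrument. In a TT patient, less active MTHFR supplies less methylfolate, so homocysteine tends to accumulate, particularly when folate is low. Because the SAH hydrolase reaction is reversible, SAH backs up too. A modest rise is biologically sensible, and since the kidney clears plasma SAH, your renal adjustment is valuable.

Once drawn, the molecule sits among living blood cells until centrifugation, then goes through freezing, thawing and extraction. Cells can release more SAH, and S-adenosylmethionine can degrade, so the measured level may differ from the circulating one. To manufacture your result, though, those changes would have to be about a fifth of the signal larger in TT samples. Nobody handling the tubes knows the genotype, site is in the model and run order is randomised. A genotype-specific reaction in the tube is conceivable, but much less likely than the established effect in the body. Handling should mainly add noise.

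Recruiting only inpatients could also shift genotype frequencies away from those of the US population. However, you are comparing levels between genotypes, and having more or fewer TT patients does not itself change that contrast. Selection would have to depend strongly on both genotype and SAH, or its other causes, to create a 20% difference. That is unlikely for this common variant, and similar results across severity groups give some further reassurance.

You would be justified in claiming that, among unvaccinated patients hospitalised with COVID-19, TT genotype is associated with about 20% higher admission plasma SAH than CC after adjustment, with no evident variation by severity. Report it with its confidence interval, as consistent with reduced MTHFR activity. It would not show that the difference is specific to COVID-19, since it may well predate infection, or that it worsens outcomes or impairs cellular methylation.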